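Fluorescent clusters that stall at five to ten cells are about all the label you see after electroporating an adult mouse's brain ventricle and culturing the tissue. The stem cells that form full spheres stay dark, probably because the DNA mainly reaches cells lining the ventricle.

Tracing in the developing mouse cortex has a blind spot too. Small injections into descending nerve tracts skip the earliest-born neurons, and treating everything unmarked as a different class can turn the apparent order of development backward.

Both methods produce convincing labeled cells while leaving out a distinct part of the intended population.

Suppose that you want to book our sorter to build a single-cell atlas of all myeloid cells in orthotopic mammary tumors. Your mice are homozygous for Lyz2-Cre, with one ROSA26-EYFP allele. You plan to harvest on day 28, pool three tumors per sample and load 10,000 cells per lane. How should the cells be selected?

EYFP would be convenient, but like the plasmid or the tracer, it would decide which cells you ever get to see. Poorly labeled types would shrink in your atlas, and any state confined to dark cells would vanish. Sorting for longer would only collect more of the same selection.

Labeling with this driver can be much lower in tumors than in healthy blood or spleen, despite two Cre copies. It may reach only about 20% of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells. We don't know why, and other groups' results are mixed, so please check your model.

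Bring us a day-28 pilot with tumor, blood and lung from the same animals, plus a Cre-negative tumor-bearing control. We will gate each population with antibodies and measure its EYFP+ share, expecting almost all alveolar macrophages to be positive. For the atlas, select live CD45+ cells carrying CD11b or CD11c, regardless of EYFP, and remove stray lymphocytes during analysis.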